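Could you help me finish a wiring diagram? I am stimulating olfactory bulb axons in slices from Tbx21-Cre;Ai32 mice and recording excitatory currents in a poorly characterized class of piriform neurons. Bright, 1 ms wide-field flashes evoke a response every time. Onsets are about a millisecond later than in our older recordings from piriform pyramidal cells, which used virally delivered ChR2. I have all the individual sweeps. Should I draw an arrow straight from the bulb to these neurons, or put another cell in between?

Do not add a relay on the strength of that delay. Your comparison changes both the target cell and the expression route. Reporter-driven ChR2 can bring axons to threshold later, presumably because there is less of it. Under strong light, that delay should repeat from sweep to sweep, so a direct connection is expected to look later but about equally precise: SD(L + c) = SD(L).

1. Get the right reference. Record the established direct input to pyramidal cells in your Ai32 mice, ideally in the same slices as the new cells. This matters most, because both targets then share the route-related delay.
2. Match conditions. Use 1 ms wide-field flashes at about 5 mW/mm², 30 seconds apart, at 32–34°C. Leave ionotropic glutamate receptors unblocked, since they carry your response.
3. On every sweep, time the current's onset from the start of the flash. Calculate a mean and standard deviation for each cell, without averaging traces first. Plot the onsets in order to catch drift.
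4. Compare the two targets on mean latency and on jitter separately, using Mann–Whitney tests and confidence intervals. Keep the viral latencies as their own group. Comparing pyramidal cells across routes will estimate the offset.
5. Choose the arrow. Latency matching the Ai32 reference, together with low jitter, supports direct transmission. If the new cells show greater jitter or failures, vary light power to test for marginal stimulation and consider polysynaptic recruitment. A delay that persists against the matched reference also needs explaining.

Do not excuse scattered onsets as a normal feature of reporter mice. You should expect jitter about as low as in your viral recordings, and making a generous allowance could let an indirect response pass as direct.

That expectation rests on limited evidence from a different pathway and may fail for sparse inputs. Your pyramidal cells provide the local check.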